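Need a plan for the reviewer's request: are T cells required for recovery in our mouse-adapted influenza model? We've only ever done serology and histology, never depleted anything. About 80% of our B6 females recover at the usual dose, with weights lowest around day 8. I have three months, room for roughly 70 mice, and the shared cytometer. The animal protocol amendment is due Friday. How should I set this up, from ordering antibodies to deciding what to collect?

I'd run four groups together at your usual virus dose: isotype, anti-CD4, anti-CD8 and both. Either subset can often compensate for the other, but T cells also cause damage and restrain each other, so losing one can occasionally be worse than losing both. That varies by model and may not apply to flu, so check by comparing each single depletion with the double.

- Order low endotoxin, in vivo grade GK1.5 (anti-CD4), 2.43 (anti-CD8) and a rat IgG2b isotype such as LTF-2 now. About 50 mg of each depleting antibody and 100 mg of isotype should cover you.
- Give 200 µg of each intraperitoneally on days -3 and -1, then on days 3, 7 and 14. Match total antibody in the controls.
- Use six uninfected mice to pilot depletion and staining. Allocate 13 to each of the four groups for recovery, plus six each of isotype and double depletion for day 8 tissues. That totals 70. These numbers detect only large survival differences, so make weight recovery and viral clearance your main readouts.
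- Check blood before infection and weekly, and lung and spleen at harvest. Stain for viability, CD45, CD3, CD4 (RM4-4) and CD8 beta, because the injected antibodies can mask their targets. Aim for over 95% depletion, and book the cytometer now.
- Record weight and clinical score daily through day 21. Collect lungs for infectious virus and histology, and serum for antibody titers, since CD4 depletion also weakens antibody responses. Take the same samples at humane endpoints and study end.

For Friday, include the antibodies, injections, bleeds, animal numbers and possibility of worse or prolonged illness. Specify humane endpoints, supportive care and twice daily checks around the weight nadir, and request a lower virus dose as a fallback in case controls do badly.

Allow a month for approval and the pilot, then run two balanced cohorts, mixing treatments within cages. Failure to recover with persistent virus supports a T cell requirement. If depleted mice recover, check lung depletion, weight recovery and late viral clearance in all three depleted groups before concluding that T cells are dispensable, as clearance can be delayed without changing survival.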